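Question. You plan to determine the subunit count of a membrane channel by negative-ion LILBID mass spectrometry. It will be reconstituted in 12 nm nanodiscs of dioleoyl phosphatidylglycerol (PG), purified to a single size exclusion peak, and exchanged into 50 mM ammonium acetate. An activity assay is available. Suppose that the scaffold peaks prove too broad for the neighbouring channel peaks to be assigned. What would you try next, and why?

Model answer. A mixture of disc sizes is the first suspect for most people, but the single size exclusion peak makes that unlikely.

The task is to weaken an unwanted association, and the obvious move is to remove the group that looks most adhesive. Yet a group's capacity for bonding says little about whether it is being used. If the partners meet mainly at some other surface, replacing it will probably leave them as firmly attached as before.

Here the broadening comes from lipids that remain on the scaffold, and the obvious move is to replace anionic PG with phosphatidylcholine (PC). The scaffold, however, mainly contacts the tails, a possible but untested reason why headgroups add little. Dioleoyl PC would cost a reconstitution and leave the scaffold peaks about as wide, perhaps suggesting that lipids were never the problem.

Charged or hydrogen-bonding headgroups do not increase retention. In empty discs, dioleoyl PC, PG and phosphatidylserine each leave about twenty lipids. PC remains high with saturated chains too, whereas dimyristoyl PG leaves about half as many.

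I would therefore keep PG and change to dimyristoyl chains. If the channel fits, I would also try 8 nm discs, which shed another four or five lipids. I would compare peak widths at a fixed laser energy, since the channel's own lipid-binding sites may behave differently, and confirm activity in the new lipid before trusting the subunit count.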